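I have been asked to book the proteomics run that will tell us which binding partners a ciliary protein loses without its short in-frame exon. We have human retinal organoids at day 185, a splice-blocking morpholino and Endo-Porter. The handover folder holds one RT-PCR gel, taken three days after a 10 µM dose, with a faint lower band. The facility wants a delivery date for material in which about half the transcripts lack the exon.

My date depends on when skipping gets that high. I could raise the concentration and harvest next week, but toxicity climbs from roughly 25 µM, and I would be studying injured cells.

That gel was probably just early. In mature organoids, skipping can keep accumulating for weeks. I should expect around a third by week four from one dose, and over half with weekly dosing. So I need weekly doses and a booking at least a month after the first.

I'll stay at 10 µM, provided lactate dehydrogenase release is acceptable, and dose on days 0, 7, 14 and 21, logging medium changes. Those expectations rest on one exon in one line, so I'll include a single-dose arm and sample both weekly beside age-matched organoids given control oligo. For each lane I'll calculate 100 × skipped / (skipped + full-length), then confirm by qPCR.

If day 28 falls short, I'll keep dosing and move the booking. I also need a western blot, since having less bait protein could masquerade as losing partners.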